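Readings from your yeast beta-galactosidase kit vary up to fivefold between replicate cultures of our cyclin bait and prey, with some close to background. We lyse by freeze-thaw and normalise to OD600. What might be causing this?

The likeliest cause is that your cultures express different amounts of the fusions. Cyclins can be toxic to yeast, so cells that reduce or lose expression take over. Uneven lysis comes next, and OD600 corrects for neither.

To separate them, assay three aliquots each from a high and a low culture. If aliquots agree but cultures differ, look to the cultures. If aliquots scatter, look to lysis or the readout.

1. For variable expression, use transformants under a week old, keep selection throughout, and harvest at OD600 0.5 to 0.8. Avoid unusually large colonies, which may have escaped toxicity, and blot high and low cultures for both fusions.
2. For uneven lysis, give 100 µl aliquots at least three complete cycles between liquid nitrogen and 37°C. Measure OD600 after washing, so that lost cells don't masquerade as low activity.
3. For readout errors, spin out debris and time each reaction. With ONPG, aim for an A420 of about 0.1 to 1.0.

Next time, run six independent colonies alongside a positive control pair and bait with empty prey, and report them all. A consistent positive control would also point to your constructs. If most of the six sit at background despite good expression and lysis, your pair may activate the reporter in only some colonies, even if it really binds. Check by scoring the fraction of 50 to 100 colonies that turns blue on an X-gal filter lift, against as many of each empty-vector control.

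If the scatter persists, move the cyclin to a low-copy or inducible vector, or swap it to the prey, which also helps if it autoactivates.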